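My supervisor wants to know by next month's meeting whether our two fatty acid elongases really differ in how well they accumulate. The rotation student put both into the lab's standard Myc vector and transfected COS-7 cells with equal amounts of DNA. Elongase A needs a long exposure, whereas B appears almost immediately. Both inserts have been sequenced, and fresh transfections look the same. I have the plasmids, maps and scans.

My instinct is to say that the vector is identical and therefore drops out of the comparison. But that assumes it affects both inserts by the same factor. It could suit B and severely limit A, and nothing in these scans would tell me.

I need A and B in another backbone before I spend time on degradation assays. What matters in choosing it is a different 5′ untranslated region, so I must inspect the actual sequence downstream of the promoter. Myc and the Kozak context stay as they are.

I will prepare each of the four plasmids twice, transfect in parallel, and dilute the lysates until I can trust both signals. After correcting for loading, I'll compare A/B between backbones over several experiments.

If the ratio moves, my answer is that the construct matters. If it reaches roughly one, A can accumulate perfectly well. If it stays low, an intrinsic cause gains ground and I'll measure transcripts and half-lives. How commonly backbones do this is unknown, which leaves testing ours as the way to find out.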